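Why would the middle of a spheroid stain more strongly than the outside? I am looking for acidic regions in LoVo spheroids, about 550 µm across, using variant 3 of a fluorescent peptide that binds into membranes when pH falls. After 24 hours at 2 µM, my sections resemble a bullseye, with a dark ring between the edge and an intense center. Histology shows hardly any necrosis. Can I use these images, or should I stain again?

Inserted pHLIP appears to be retained, so over a day an acidic core can collect much more than the rim despite restricted access. Your bullseye fits that: adsorption lights the surface moderately, while the ring at about 50-100 µm has little adsorption or insertion. Keep the images. Because the pattern is established in only one colorectal line, treat matched spheroids with non-inserting K-pHLIP and compare background-subtracted equatorial profiles in 20 µm bins. If that control labels the rim but spares the center, assign the bright interior as acidic.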